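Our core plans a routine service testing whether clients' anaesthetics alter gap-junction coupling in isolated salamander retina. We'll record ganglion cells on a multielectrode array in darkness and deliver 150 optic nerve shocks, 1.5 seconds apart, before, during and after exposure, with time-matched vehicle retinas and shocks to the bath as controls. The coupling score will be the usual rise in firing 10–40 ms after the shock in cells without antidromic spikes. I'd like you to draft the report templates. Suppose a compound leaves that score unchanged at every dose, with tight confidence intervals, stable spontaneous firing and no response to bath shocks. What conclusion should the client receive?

We start with what the score measures. A shock fires some ganglion cells antidromically, and others fire more 10–40 ms later. Gap junctions are a plausible route between them, but we observe only the spikes at the far end.

Several explanations for a flat result are already covered. Tight intervals exclude a large change in the score hidden by noise, vehicle retinas account for rundown, and silent bath shocks argue against direct stimulation by stray current. Stable spontaneous firing makes it unlikely that increased excitability happens to cancel reduced coupling at every dose.

Could the junctions close while the response carries on? Let's trace what else the nerve can drive. Tens of milliseconds leave ample time for chemical transmission, and a shock would also recruit any centrifugal fibres or intraretinal axon collaterals. Potassium released by a synchronous volley might excite neighbours too. How much these contribute in salamander is uncertain, but each would need the nerve, work in darkness and vanish with bath shocks, so each passes all our controls. Even a wholly electrical route could hide partial uncoupling if the volley saturates the response. Nothing in our design shows that the score falls when coupling does, and a routine service would repeat that blind spot for every client.

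So we validate once before launch, in two steps. We check that the response survives blockade of chemical transmission, confirmed by loss of light responses. Then, under service conditions, we check that a gap-junction blocker such as meclofenamic acid reduces it in a graded way, at concentrations that spare antidromic spikes and general excitability. If both hold, the template can report no detectable effect on this coupling pathway, within the stated bounds.

Until then, we risk clearing a real uncoupler, and the client should read: “The compound did not detectably alter firing evoked indirectly by optic nerve stimulation at the doses tested. This does not establish that gap-junction coupling was unaffected.”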